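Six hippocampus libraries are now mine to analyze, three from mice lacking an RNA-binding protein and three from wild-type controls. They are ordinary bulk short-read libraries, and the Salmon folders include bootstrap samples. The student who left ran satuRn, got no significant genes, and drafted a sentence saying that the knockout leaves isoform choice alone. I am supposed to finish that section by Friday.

That sentence must wait, because satuRn detects little with three to five replicates. The rewritten edgeR diffSplice is much more sensitive while controlling false positives, provided I remove the noise from reads shared between isoforms. I'll divide each transcript's counts by its catchSalmon overdispersion before filtering, normalizing and fitting with glmQLFit. The satuRn script keeps its raw counts, since dividing degrades its rankings. DEXSeq and limma would benefit, and DRIMSeq hardly would. Findings elsewhere vary, so I'll confirm that my t-test P-value histogram is flat apart from a peak near zero.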